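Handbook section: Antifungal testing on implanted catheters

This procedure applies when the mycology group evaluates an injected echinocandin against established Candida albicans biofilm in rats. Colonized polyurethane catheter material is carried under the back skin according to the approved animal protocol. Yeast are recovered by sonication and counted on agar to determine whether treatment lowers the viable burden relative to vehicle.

1. Divide sterile tubing into equal lengths of 0.5 to 1 cm, then bisect each to form troughs. Whole tubes lack flow under the skin and become blocked by tissue and immune cells, which can protect yeast from an otherwise effective drug.
2. After overnight serum coating, incubate with approximately 10⁶ cells/mL at 37°C for 90 minutes and rinse. Culture surplus troughs, because uneven attachment obscures treatment effects.
3. Implant every trough concave side down, clear of its neighbours. This puts the biofilm against the tissue that supplies the drug, so verify orientation before suturing and at retrieval.
4. Dose once untreated burdens stop rising, sampling some rats beforehand so that killing can be recognized.
5. Calculate each rat's mean log10 CFU, since its implants are not independent. Subtract the treated group average from the vehicle average.
6. Validate with a reference antifungal on both troughs and tubes. The rationale rests on limited antibacterial evidence, and some agents penetrate whole tubes adequately.
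7. State the implant shape in reports, because activity on troughs does not prove activity inside an enclosed device.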